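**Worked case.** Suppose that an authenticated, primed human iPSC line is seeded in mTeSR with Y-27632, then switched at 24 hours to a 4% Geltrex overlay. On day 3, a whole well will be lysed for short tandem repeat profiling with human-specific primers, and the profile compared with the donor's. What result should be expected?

Geltrex comes from mouse tissue, but stray mouse DNA will not be amplified by these primers. A subtler feature is the day's delay before the differentiation cue, since in cells that commit quickly such a delay can alter the lineages obtained.

In this culture it does, for unknown reasons. Germ cell-like cells arise alongside amnion-like cells when 4% Geltrex is added about 2 hours after seeding, with 10 µM Y-27632 retained until hour 24. The schedule above should instead give epiblast-like or amniotic cysts without them.

For that difference to mislead, however, the measurement must depend on which cell types are present. A repeat profile reads inherited DNA, which all these lineages share. Expect a match to the donor under either schedule. The early overlay is needed when germ cell-like cells are the goal, and this identity check can proceed with its overlay at 24 hours.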